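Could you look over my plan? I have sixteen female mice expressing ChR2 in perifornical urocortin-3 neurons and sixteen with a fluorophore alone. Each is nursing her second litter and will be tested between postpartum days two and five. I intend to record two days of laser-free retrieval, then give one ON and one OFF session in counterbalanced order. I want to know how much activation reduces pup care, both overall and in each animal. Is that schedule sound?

Yes, keep your baselines and counterbalancing. Starting without stimulation is a problem in pup-naive virgins, whose first encounter can establish parenting that these neurons no longer override. Your females are nursing their second litters. Their parenting is already established, so there is no first encounter to protect.

1. Habituate the dams to the room and tether before testing, so that handling disrupts care as little as possible.
2. Record baselines on postpartum days two and three with the tether attached. Check that performance is reasonably steady and similar between groups.
3. Randomly assign half of each group to ON then OFF on days four and five, and the rest to the reverse. This balances pup age across conditions. Give fluorophore controls identical light.
4. Standardise each home-cage test. Move the litter briefly to a warm container, place a fixed number of pups opposite the nest and film for five minutes from first snout contact. Stop immediately if a pup is bitten, and return the litter promptly after testing.
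5. Have someone blind to group record pups retrieved, retrieval latency, time in the nest with pups and investigation bout length. Retain dams that fail to retrieve, treating their latencies as censored.
6. Test the group-by-laser interaction, accounting for day and repeated measurements of each dam. For an individual estimate, calculate OFF minus ON for fraction retrieved and fraction of time in the nest with pups, then subtract the mean difference among controls tested in the same order. Treat these single contrasts as noisy.
7. Check locomotion, viral expression and fibre placement. Also compare OFF sessions that follow stimulation with baseline and controls, since lingering suppression would reduce the difference.

If the effect is small, report it with its confidence interval as the result for experienced mothers. Your baseline sessions would give you no reason to distrust it.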